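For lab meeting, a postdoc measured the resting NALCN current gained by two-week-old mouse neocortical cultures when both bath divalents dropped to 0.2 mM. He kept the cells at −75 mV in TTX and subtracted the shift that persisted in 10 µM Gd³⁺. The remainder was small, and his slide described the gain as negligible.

“Negligible” is premature. His subtraction may include a voltage-dependent outward current that low divalents recruit and Gd³⁺ also removes, concealing NALCN at rest. He should repeat it at steps spanning −100 to −50 mV, confirm that the apparent conductance flattens at the negative end, and take 0.75 times the −100 mV difference. That scales the cleanest reading by driving force, assuming reversal at 0 mV. The answer remains approximate and cannot cap NALCN's contribution: it presumes an ohmic channel, and the conductance loss that hyperpolarization can cause in cell lines would make it an underestimate.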